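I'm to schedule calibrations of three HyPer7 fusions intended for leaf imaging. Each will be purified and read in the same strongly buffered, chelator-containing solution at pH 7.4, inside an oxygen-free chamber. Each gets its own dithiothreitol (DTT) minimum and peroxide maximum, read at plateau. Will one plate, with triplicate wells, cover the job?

The obvious worry is pH, but the common buffer settles that.

More interesting is that each sample provides its own reference, so a wandering reference would masquerade as a difference between fusions. Fura-2 calcium ratios mislead similarly when one wavelength's signal fades faster than the other's.

In redox-altered leaves, DTT can oxidise HyPer7, raising the floor and understating oxidation, probably because the tissue makes peroxide. But oxidation needs an oxidant. My DTT wells will hold no cells, and no oxygen from which to make one.

So each fusion can keep its own DTT minimum. Three fusions, three conditions (untreated, DTT and peroxide) and triplicates make 27 wells, plus blanks. I'll book one plate and calculate 100 × (R − Rmin)/(Rmax − Rmin) as usual.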